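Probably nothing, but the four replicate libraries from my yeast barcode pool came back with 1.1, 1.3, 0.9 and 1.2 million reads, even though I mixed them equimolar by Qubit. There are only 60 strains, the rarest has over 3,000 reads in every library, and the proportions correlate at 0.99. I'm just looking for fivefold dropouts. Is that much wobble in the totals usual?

Yes, that's entirely usual, and it's good pooling. Your totals are all within 20% of the mean. Qubit measures DNA mass rather than the molecules that will actually sequence, and small pipetting differences add to that, so even a twofold spread is common. There's no need to repool or resequence.

You also have far more depth than you need. At 3,000 reads, counting noise is about 2%, and a fivefold drop in your rarest strain would still leave around 600 reads. The 0.99 correlation says the replicates agree well too.

Go ahead and divide each strain's count by its library total, which takes care of the depth differences. Then calculate log2 ratios against your starting or control pool and centre them on the median strain, or on known neutral strains, so that a fast grower doesn't make everything else look depleted. A fivefold dropout is about -2.3 on that scale, and I'd call strains that average at or below that with all four replicates clearly down. You can pool the same way next time.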